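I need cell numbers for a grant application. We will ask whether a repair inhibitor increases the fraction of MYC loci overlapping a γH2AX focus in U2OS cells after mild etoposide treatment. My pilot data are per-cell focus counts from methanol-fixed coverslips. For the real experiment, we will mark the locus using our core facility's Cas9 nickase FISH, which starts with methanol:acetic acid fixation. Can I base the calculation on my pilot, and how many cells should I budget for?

Your pilot is a usable guide to counts, provided you finish antibody staining before adding acid. Starting with the facility's fixative extracts histones and leaves almost no foci after mild damage, which no sample size can rescue. Completed staining survives without a crosslinker.

1. Fix in prechilled methanol for 5 minutes at −20°C, wash in PBS and block in 1% BSA.
2. Apply primary antibody overnight at 4°C and fluorescent secondary for one hour at room temperature.
3. Refix in fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, wash three times in PBS and run FISH at 37°C.

Budget without discounting your focus counts. Begin with about 50 cells per condition per replicate, then adjust using the variance of your overlap fraction. Estimate that fraction and set thresholds on fully processed coverslips, since contrast and measured colocalization can drop.

Other labs report mixed results, so before committing to numbers, confirm that counts after the complete FISH procedure match methanol-only counts at your dose.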